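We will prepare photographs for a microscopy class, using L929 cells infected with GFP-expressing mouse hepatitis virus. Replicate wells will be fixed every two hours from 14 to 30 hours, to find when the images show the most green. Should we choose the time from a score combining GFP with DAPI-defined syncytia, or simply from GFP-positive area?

Review: This series follows a marker into a period of severe injury, when labels can disappear from cells that are still present. High-dose cisplatin does this to cultured inner ear hair cells, which remain in place while their identifying protein fades.

Some of your late syncytia will probably be attached but dark, since dying cells rapidly lose GFP. If you were estimating infection, you would need to find them by their clustered nuclei. But the fading misleads only when fluorescence stands in for something else, and you want the fluorescence itself. A dark syncytium adds no green to a photograph, so leaving it out is correct.

Use GFP-positive area. Keep the exposure constant, set the threshold from uninfected wells, and choose the time with the largest mean green area per field.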